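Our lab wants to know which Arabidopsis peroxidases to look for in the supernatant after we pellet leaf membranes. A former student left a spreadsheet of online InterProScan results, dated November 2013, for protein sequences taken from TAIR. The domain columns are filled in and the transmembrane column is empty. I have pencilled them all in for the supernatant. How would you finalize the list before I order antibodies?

The usual practice is to read an empty transmembrane column as solubility, but that assumes the predictor ran. The web service of that period could return domains without helix predictions when a query was identical to a UniProt entry. It probably served stored matches that excluded licensed tools. Many TAIR proteins are also in UniProt, so your source offers no protection.

Before ordering, do the following.

1. Keep the domain annotations, and relabel the blanks "undetermined".
2. Submit the unedited sequences straight to TMHMM and SignalP. This step matters most.
3. Compare both ends of each protein with transcripts and homologs, because a truncated gene model can lack its anchor.
4. Look at where each helix lies. One at the N-terminus may be a signal peptide, while one near the C-terminus, past the catalytic domain, points toward the membrane pellet.

Shortlist as predicted soluble only the complete proteins in which the direct run finds no anchor. Evidence for the omission is limited and gives no failure rate, so the rerun is how you learn whether your list changes.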